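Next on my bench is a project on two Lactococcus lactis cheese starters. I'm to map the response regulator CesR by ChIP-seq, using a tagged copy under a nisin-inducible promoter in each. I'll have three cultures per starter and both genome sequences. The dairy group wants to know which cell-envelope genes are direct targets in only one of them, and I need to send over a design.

Peak height reflects regulator abundance, phosphorylation and pulldown efficiency as well as sequence. With streptococcal CovR, one low induction can make shared targets seem strain-specific, though which factor is responsible remains unsettled. I should check for that here, especially as phosphorylation results conflict between labs. Either starter could have hidden sites, so I'll compare promoter and non-promoter enrichments individually instead of counting peaks. The CovR doses won't carry over to nisin. I'll titrate a low and a higher level, run both starters at both, and get Western and Phos-tag measurements before naming any starter-specific target.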